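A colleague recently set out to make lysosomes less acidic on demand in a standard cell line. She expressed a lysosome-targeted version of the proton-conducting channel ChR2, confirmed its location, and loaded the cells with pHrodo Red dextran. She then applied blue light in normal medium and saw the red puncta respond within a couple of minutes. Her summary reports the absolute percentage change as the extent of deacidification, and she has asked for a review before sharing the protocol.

The summary discards the sign of the change, which is the most important result. She should replot background-subtracted fluorescence divided by its prestimulation value. If this ratio rises, the lysosomes became more acidic, because pHrodo brightens as pH falls.

That is the likely outcome in normal medium. Lysosomal ChR2 acidifies the lumen while V-ATPase operates, and produces the intuitive alkalinisation only once the pump is blocked. Cation efflux may allow extra pumping that exceeds the leak, although this explanation is unproven. The behaviour is known only from HEK293T cells, so she should test her own line with and without bafilomycin A1. A reversal would implicate V-ATPase.

For a drug-free protocol, she should switch to mCherry-tagged lysosomal NpHR3.0, which pumps chloride, together with lysosomal pHluorin. She should stimulate at 594 nm, image with weak 488 nm light, and look for brightening over one to three minutes. With this reporter, brighter means less acidic. The right laser power is the lowest that gives a clear signal while equally illuminated tag-and-reporter cells remain flat.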